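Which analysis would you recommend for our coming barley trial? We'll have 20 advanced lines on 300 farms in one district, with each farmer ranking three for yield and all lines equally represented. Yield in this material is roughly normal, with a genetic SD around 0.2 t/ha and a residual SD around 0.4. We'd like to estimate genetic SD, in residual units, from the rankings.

Whenever a spread is inferred from placings, I ask whether the leaders and stragglers will ever be upset. If they hardly are, their scores carry vast variances, weighting sidelines them, and genetic SD comes out too small. That becomes serious at about twice the residual SD, beyond which over 100 farms per line may be necessary.

Your ratio is about 0.5, so even the best barley will lose regularly. You also have 45 farms per line, comfortably above the 30 that generally suffice in this range.

The ordinary two-stage analysis therefore suits you. Fit a Thurstonian model, setting residual variance to one and a reference line to zero. Derive quasi-variances from the covariances, and use their reciprocals as weights in REML with random line effects. The square root of the line variance is your estimate.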